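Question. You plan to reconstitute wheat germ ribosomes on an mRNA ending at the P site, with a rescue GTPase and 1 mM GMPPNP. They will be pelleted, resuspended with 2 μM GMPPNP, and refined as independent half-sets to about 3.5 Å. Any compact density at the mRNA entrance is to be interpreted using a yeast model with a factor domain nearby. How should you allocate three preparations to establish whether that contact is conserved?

Model answer. Overfitted noise is the familiar concern with small features, but the independent half-sets already provide a check on that. What identical repeats cannot address is a step common to them all, in which an emptied site is bathed in a mimic of its normal ligand. Anything acquired then may be just as reproducible as a real partner.

The truncated mRNA leaves the entrance bare, and GMPPNP has the base and phosphates that an RNA channel can hold. Three matching maps could thus lend false confidence to a conserved protein contact. In mammalian ribosomes, a related nucleotide may persist there through pelleting and a nominal 500-fold dilution. That assignment is tentative, and for wheat and GMPPNP it is only grounds for suspicion.

The preparations should therefore test the added nucleotide before the yeast domain. Make the first as planned, and size any entrance density against a nucleotide in the same map. If it is isolated and near 0.5 kDa, with none of the secondary structure expected of a domain, fit GMPPNP first. Use the second preparation as a repeat. In the third, omit GMPPNP but keep the short message, and compare the maps at matched resolution.

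Retained nucleotide should disappear on omission. Because the factor may leave too, split the third batch and give one half GMPPNP without factor, where a nucleotide should persist and a factor domain cannot. If both predictions hold, describe the density as consistent with GMPPNP, probably acquired during assembly at 1 mM, and claim no conserved contact.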